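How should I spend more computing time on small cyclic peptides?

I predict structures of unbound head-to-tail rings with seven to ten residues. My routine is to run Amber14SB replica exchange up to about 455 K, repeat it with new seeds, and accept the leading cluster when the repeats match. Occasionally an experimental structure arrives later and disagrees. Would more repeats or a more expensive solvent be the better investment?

Spend it on different protocols and pool them. New seeds leave the barriers unchanged, including concerted ψ flips that can remain slow at your ceiling, so they can reproduce a wrong basin convincingly. Different protocols tend to go wrong in different places while revisiting the native state.

Use Amber96 and Amber14SB with generalized Born solvent. Give each an eight-replica exchange run at 1 μs per replica and 10 μs of simulated tempering over 300–500 K. Remove the opening 10%, collect equally many 300 K frames per protocol, and align their backbones. Run HDBSCAN on the coordinate principal components that capture 80% of the variance. Your prediction is the centroid of the most populated cluster.

When experiment disagrees, examine the offending torsions for reversible transitions before buying costlier solvent. Test a higher ceiling, a second sampler and Amber96 ψ terms individually. A cluster that dwindles at 300 K merely because the ladder is hotter was probably a trap.

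Pooling can still miss, and its fractions are not thermodynamic populations. It is supported mainly for rigid rings and is untested for bound or N-methylated ones.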